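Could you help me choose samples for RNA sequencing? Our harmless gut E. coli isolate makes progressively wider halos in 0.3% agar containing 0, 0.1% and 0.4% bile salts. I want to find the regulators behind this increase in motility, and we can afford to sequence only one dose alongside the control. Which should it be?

Ordinarily you would pick the dose with the widest halo, but that might simply select the weakest gel, since bile salts can soften this agar even at 0.1%. The size of that bias is unknown.

Before sequencing, grow cultures to mid-log at each dose, wash gently, transfer immediately to identical bile-free plates, and compare early spreading. This removes the gel difference, although a short-lived response may disappear too. Therefore, also film cells still in their respective broths. Choose a dose that changes speed or motile fraction. If none does, reconsider the premise.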